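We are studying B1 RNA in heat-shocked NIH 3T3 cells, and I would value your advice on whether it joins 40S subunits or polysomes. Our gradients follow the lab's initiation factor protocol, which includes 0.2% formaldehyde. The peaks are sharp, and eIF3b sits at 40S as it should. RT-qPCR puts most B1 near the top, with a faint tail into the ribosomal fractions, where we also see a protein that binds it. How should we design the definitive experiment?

Raise the formaldehyde substantially, and judge the dose by B1 retention. A dose that holds eIF3 can still lose a more labile RNA, which may need around 2%. That figure has not been widely tested, so compare 0, 0.5, 1, 2 and 3% in your cells.

Give 100 µg/mL cycloheximide for 5 minutes and maintain it afterwards. Fix in serum-free medium for 10 minutes at room temperature, quench with 100 mM glycine and wash cold. Add detergent lysis buffer, then apply five 10-second microtip bursts on ice at about 30% output. Sonication opens the toughened cells while leaving fixed polysomes detectable. Fractionate the cleared, filtered lysate, and treat fractions with proteinase K at 42°C and then 55°C, an hour each, before RNA purification.

Calculate retention as B1 at 40S and heavier divided by B1 in all fractions. Go up until retention flattens, or stop at the last dose with efficient lysis. Do not retreat because your sharp peaks widen.

The partner should follow B1 while eIF3b remains concentrated at 40S. Report comigration, and seek confirmation from a pulldown without fixative.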